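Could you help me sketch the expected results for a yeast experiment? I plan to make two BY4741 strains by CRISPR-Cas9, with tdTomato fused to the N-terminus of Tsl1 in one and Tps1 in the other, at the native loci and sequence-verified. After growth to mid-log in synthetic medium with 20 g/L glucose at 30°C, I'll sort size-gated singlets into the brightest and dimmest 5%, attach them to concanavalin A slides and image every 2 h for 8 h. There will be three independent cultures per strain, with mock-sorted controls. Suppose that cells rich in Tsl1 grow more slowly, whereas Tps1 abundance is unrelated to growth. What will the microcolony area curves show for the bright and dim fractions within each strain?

The easiest way to sketch this is as log microcolony area against time, with each colony normalised to its starting area, so that slope represents growth rate.

One thing to consider is the tag, since tdTomato is large and could impair either protein or burden the cell. Your comparisons are within strains, however, so bright and dim cells carry the same fusion, and a general defect would shift both curves together. To create a false difference, the extra tagged protein in bright cells would itself have to slow growth appreciably, which is unlikely at native expression levels. Severe loss of Tps1 function would be obvious beforehand, because such cells grow very poorly on glucose. A quick comparison with untagged BY4741 would reveal that.

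Expression states can also fade as cells divide. They would have to reset almost immediately to erase the difference, whereas eight hours covers only about five doublings and an early growth deficit remains visible in colony size. I'd expect fading, at most, to narrow the difference in slopes later on.

For the Tsl1 strain, draw two rising curves that separate, with the bright fraction below the dim one and the mock-sorted cells probably between them, nearer the dim curve. As a rough illustration, doubling times of 90 minutes for dim cells and 115 minutes for bright cells would give about 40-fold and 18-fold increases by eight hours, although your premise doesn't fix the size of the gap. If bright cells recover, their curve will become parallel to the dim one while staying below it. For the Tps1 strain, draw bright, dim and mock-sorted curves essentially on top of one another. Any brief lag after sorting should be shared, and individual colonies will scatter around each average.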